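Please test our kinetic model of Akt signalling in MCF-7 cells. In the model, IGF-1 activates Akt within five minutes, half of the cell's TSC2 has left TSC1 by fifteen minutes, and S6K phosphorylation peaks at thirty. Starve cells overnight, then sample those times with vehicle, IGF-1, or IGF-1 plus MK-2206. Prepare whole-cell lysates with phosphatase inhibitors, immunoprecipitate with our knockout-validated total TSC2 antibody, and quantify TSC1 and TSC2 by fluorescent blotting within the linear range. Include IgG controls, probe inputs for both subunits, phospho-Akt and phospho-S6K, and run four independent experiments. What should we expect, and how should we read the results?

I doubt that half of the TSC2 will leave TSC1. Akt can relieve inhibition of Rheb by moving the intact complex away from lysosomes, and a whole-cell lysate would erase that change of location. I therefore expect, with moderate confidence, early Akt phosphorylation and later S6K phosphorylation, both suppressed by MK-2206, with little change in TSC1 recovered per unit of TSC2. What matters is whether I could trust that flat result.

The predicted effect is large enough to see. Losing half the cell's TSC2 from the complex should lower the ratio by at least half, whereas 20 percent scatter across four experiments gives a standard error near 10 percent. Release confined to a small pool could escape me, but that is not what the model claims. The total antibody should capture both free and bound TSC2, and the inputs will expose degradation or loss of solubility.

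Could separated subunits rejoin in the tube? Roughly ten microlitres of cells in a millilitre of buffer is a hundredfold dilution, and the inhibitors preserve the phosphorylation that supposedly keeps them apart, so extensive rebinding seems unlikely. Dilution could instead break up complexes, but that would show as poor TSC1 recovery over IgG in the vehicle samples. The real gap is timing, since a series ending at thirty minutes cannot distinguish a peak from a continuing rise.

I will run the experiment as described, adding a sixty-minute sample, and normalize each TSC1-to-TSC2 ratio to its matched vehicle. A fall to about 0.5 at fifteen minutes, prevented by MK-2206, would support the dissociation step. A ratio near one, with a confidence interval excluding 0.5 and clear Akt and S6K responses, would mean that step needs replacing, although it would not itself demonstrate relocation. If Akt fails to respond, I will regard the model as untested.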